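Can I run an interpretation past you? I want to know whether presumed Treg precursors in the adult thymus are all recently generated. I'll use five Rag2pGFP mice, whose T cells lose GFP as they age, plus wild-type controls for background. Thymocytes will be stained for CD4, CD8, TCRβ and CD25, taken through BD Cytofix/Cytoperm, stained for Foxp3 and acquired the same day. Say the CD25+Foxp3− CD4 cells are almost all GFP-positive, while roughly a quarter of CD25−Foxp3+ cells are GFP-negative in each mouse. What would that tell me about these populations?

Let's start with the clock. GFP decays after Rag2 expression stops, so a negative cell is normally well past selection. Could we have made young cells negative by letting GFP escape during permeabilization? That can happen with transcription-factor buffers, but Cytofix/Cytoperm crosslinks with formaldehyde before the saponin washes and generally retains GFP well. We also have a check in the same tube, since the CD25+Foxp3− cells are almost all positive. Loss would have to be strongly selective, or the Foxp3+ cells already very dim, to create a negative quarter. Modest dimming could shift the percentage, but is unlikely to explain the population.

This kit can give weaker Foxp3 staining, so we want a clean gate. However, that mainly costs us dim Foxp3+ cells, and would not readily create GFP-negative ones.

We can conclude that the CD25+Foxp3− population is almost entirely recently generated, whereas the CD25−Foxp3+ population is mixed, with roughly three quarters recent cells and one quarter older ones. Those older cells are probably mature Tregs that have returned from the periphery or stayed in the thymus, and GFP alone cannot distinguish the two. The presumed precursors are therefore not all new, and we should gate on GFP-positive cells when studying their development.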